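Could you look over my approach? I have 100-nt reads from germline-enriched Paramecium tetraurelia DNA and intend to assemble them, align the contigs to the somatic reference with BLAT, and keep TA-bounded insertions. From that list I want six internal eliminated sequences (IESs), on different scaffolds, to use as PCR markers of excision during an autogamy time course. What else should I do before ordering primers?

The usual first move is to take well-supported insertions straight from the contig alignment, and that is right for your experiment.

This kind of pipeline overlooks a few percent of IESs, including pairs with only one or a few retained bases between them. That matters when someone needs an exhaustive inventory or wants to declare a locus free of IESs. They would need to search the raw alignments for uncalled sites and find where those were lost. You need six correct calls out of thousands, and an element omitted elsewhere has no bearing on them.

Choose insertions with unique flanks, good read support across both junctions and lengths that give easily resolved products. Confirm that deleting each one, leaving a single TA, reproduces the somatic sequence. Place primers in the flanks, then test them on germline-enriched and somatic DNA, expecting a longer product for the unexcised form. Remember that the old macronucleus also supplies the short product during autogamy.

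Run the pipeline as you describe it and order primers for your best six loci.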